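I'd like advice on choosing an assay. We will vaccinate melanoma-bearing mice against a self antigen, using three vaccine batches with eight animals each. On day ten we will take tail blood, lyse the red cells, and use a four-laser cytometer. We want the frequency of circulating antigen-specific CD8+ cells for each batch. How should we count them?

Counting specific cells means trusting a label, and a count goes wrong if the cells' surroundings make that label hard to detect. This happens inside these melanomas, where tetramer finds fewer cells than IFN-γ staining does, probably because infiltrating cells have too few receptors or bind too weakly. Dividing by the tetramer count there flatters their function.

Your samples, however, are blood, where that shortfall does not appear in this model at this time. Ordinary tetramer staining is the right choice. Stain unstimulated cells, gate live CD8+ T cells, and subtract the background from an irrelevant tetramer. Report the positive percentage for each mouse, and compare batches on those values.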